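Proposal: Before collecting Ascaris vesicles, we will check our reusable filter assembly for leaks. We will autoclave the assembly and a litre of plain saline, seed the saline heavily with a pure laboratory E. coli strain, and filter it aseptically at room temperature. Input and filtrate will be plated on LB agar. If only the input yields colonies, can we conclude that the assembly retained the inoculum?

Review: Antibiotic carryover is the usual objection to blank plates, but this saline contains no drugs.

A subtler question arises whenever one test reports absence, since variants that it cannot register look absent too. The plant stain phloroglucinol, for instance, can leave lignified anthers almost colourless, probably because their lignin lacks the residue it detects. In worm cultures, routine agar similarly overlooks mycoplasma, which can pass filters and accompany vesicles.

That error requires some form of the target that the test misses. After autoclaving, the only organism here is the strain you add, and the input plate shows whether it grows. Blank filtrate plates would therefore support retention, down to the detection limit of the volume plated. Proceed as written.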